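An assay that asks for two things will miss whatever can do only the one I care about. Today's reading gave an example. T cell receptors are often screened by whether cells bearing them multiply on meeting a tumour. Some enable killing without measurable multiplication, possibly because tumour cells give too little additional stimulation. Using spleen cells as the stimulus recovers many of them, and a killing assay tests the ability directly.

So I can either help the second requirement along or bypass it. Now for tomorrow's work.

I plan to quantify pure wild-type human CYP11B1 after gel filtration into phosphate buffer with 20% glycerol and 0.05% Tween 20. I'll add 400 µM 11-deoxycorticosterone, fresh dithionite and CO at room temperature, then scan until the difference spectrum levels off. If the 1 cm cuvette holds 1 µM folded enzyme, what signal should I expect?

This assay also asks for two things: the enzyme must be folded, and dithionite must reduce it. Folded but ferric molecules are my killers that don't divide.

Full conversion would give ΔA450 − ΔA490 of 0.091. I should expect less, because CYP11B1 is known to reduce only partly even with saturating substrate. I can't say how much less, and a steady plateau could fool me into recording a poor yield.

To help reduction along, I'll replace the steroid with 5 mM Cymal-5, a remedy particular to this enzyme that no analogy would have supplied. I'll take absolute spectra after each addition, looking for the 392 nm peak to give way entirely to one at 448 nm, with no 420 nm bump.

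To bypass reduction, I'll give a second aliquot the steroid alone, confirm a complete spin shift, and use ε393 = 96 mM⁻¹ cm⁻¹. At 1 µM, it should read 0.096.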